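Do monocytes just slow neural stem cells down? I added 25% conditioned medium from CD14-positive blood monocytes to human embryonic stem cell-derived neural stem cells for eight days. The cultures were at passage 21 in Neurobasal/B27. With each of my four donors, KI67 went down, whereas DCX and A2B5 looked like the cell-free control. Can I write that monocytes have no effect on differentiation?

Best answer: The usual instinct is to add more donors, but replication cannot rescue an unresponsive assay. Neurobasal/B27 can mask differentiation even as KI67 decreases, and twenty-odd passages can abolish the A2B5 increase.

Split a stock younger than passage 10 between KnockOut DMEM/F-12 with 2% B27 and your present medium. Give both the same supernatant, cell-free controls and a proven differentiation inducer. Trust the null if it holds in both while the inducer works. Support for this masking is still preliminary, so meanwhile call it possible and restrict your claim to your medium and passage.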